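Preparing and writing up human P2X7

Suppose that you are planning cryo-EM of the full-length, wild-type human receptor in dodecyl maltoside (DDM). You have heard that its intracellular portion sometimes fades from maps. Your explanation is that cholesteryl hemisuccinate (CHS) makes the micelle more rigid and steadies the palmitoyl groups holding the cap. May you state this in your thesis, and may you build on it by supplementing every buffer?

At low CHS, human particles can fall into two otherwise similar classes, one with cytoplasmic density and one without. Mouse and rat maps keep the domain. Your explanation is plausible but unproven, so neither state it as fact nor design buffers around it.

1. Extract in 40 mM DDM with about 17 mM CHS Tris salt. This is around twice the mouse recipe's CHS, and it yields closed and open maps with the domain present.

2. Keep CHS at 0.2 mM for affinity purification and omit it from size exclusion. The working procedure raises it during extraction alone.

3. Present micelle stiffening as a hypothesis. The human domain might simply be more mobile, and even a causal role for low CHS is unsettled.

4. Judge the sample by its cytoplasmic density. The apo map shows two CHS molecules per subunit, but the open map retains the domain with none visible, so those sites cannot prove your mechanism.

5. Proceed with this recipe and report it as a condition that works, since that claim holds under either explanation.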